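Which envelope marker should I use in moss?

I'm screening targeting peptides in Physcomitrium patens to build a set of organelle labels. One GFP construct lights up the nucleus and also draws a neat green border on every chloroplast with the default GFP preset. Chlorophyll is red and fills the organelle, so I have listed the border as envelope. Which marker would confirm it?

First test whether the border is GFP by imaging its lifetime in the green channel. Despite chlorophyll's red peak, chloroplast autofluorescence can produce green borders with that preset, and they would overlap an envelope marker too.

Compare the border with your nuclear GFP, typically 2–3 ns, and the chloroplast interior, usually shorter. Alternatively, unmix spectra using GFP and untransformed moss chloroplasts as references. Choose a marker only once the border shows GFP's signature. Until then, list the construct as nuclear, with possible autofluorescence at the chloroplasts.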